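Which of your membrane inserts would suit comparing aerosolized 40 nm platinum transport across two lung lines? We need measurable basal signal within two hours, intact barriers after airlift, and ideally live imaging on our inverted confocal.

I don't sell inserts, but I'd choose transparent, track-etched PET with 1.0 µm pores in a 12-well format, available from suppliers such as Falcon and Millicell. It usually gives a good compromise between particle passage, barrier formation and visibility.

If either line leaks after airlift, drop to 0.4 µm clear PET and accept more particle retention. Pores of 3 µm pass particles more freely, but some lines migrate through them. Polycarbonate and high pore density PET image poorly. Use the same membrane and a thin collagen coat for both lines.

Before committing, nebulize onto coated, cell-free inserts and sample at 30, 60 and 120 minutes to see how much the membrane holds back. Intact monolayers may pass well under 1% in two hours, so plan on ICP-MS, a small basal volume and a backup sample at 24 hours. Single-particle mode can confirm that the platinum is particulate. Check TEER and Lucifer yellow on matched inserts, because a small leak can dominate the signal.

Order spares to measure each line's surface liquid depth at dosing, by pipette or confocal. A deeper layer dilutes particles and lengthens their path, which may look like slower transport at two hours. If depths differ, count apical rinses separately from cells and see whether the gap survives equalizing the liquid.

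For live imaging, set the insert in a glass-bottom dish on a thin layer of medium and use a long working distance water objective, as most oil lenses won't reach. Reflectance can reveal platinum clusters, although the pores scatter too. If you need finer detail, grow a separate imaging set on the membrane's underside.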